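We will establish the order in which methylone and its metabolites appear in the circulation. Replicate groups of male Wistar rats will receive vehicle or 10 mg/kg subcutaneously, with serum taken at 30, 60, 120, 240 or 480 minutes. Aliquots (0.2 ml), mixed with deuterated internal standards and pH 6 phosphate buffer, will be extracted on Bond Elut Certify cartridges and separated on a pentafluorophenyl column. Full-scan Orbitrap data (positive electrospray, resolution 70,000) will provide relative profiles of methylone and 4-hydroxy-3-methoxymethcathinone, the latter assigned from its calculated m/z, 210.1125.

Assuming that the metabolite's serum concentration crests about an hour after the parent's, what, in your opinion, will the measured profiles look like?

My first question is whether something else could supply the signal at m/z 210.1125. A serum component or cartridge contaminant would have to coelute, match within a few millidaltons and rival the metabolite's intensity. It would also appear in vehicle serum, so it is unlikely to pass for a drug-dependent rise and fall.

I also consider that reducing methylone's ketone gives an exact isomer of the metabolite. To shift the profile, this normally minor product would have to be abundant and coelute, yet a pentafluorophenyl column should separate it from the phenolic compound. A standard would firm up the assignment.

Finally, without hydrolysis I would see only the free metabolite, although much circulates as conjugates. That reduces the signal, but after 10 mg/kg it should remain detectable, and steady recovery preserves the free compound's time course.

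I therefore expect methylone to be highest at 30 minutes, its true peak lying around or before that sample, and to fall to low levels by 240–480 minutes. The metabolite should already be present at 30 minutes, reach its measured maximum at 60 or 120 minutes, possibly looking flat between them, and then decline. The profiles should show parent first and metabolite second, with the lag only roughly defined.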